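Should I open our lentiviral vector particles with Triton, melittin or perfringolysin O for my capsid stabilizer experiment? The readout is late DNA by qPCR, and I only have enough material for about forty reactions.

I'd use melittin. It lets nucleotides and small compounds through the envelope, supports efficient late DNA synthesis, and needs little setup. Triton at about 0.1% is a good fallback, or the first choice if your lab already has it working, but it strips the envelope and its micelles can soak up hydrophobic compounds. Perfringolysin O is best when proteins need access or you're imaging, and its variable activity would cost you reactions to calibrate.

Start with about 10 ng p24 of DNase-treated vector in 20 µL of Tris-buffered saline, pH 7.5, with 2 mM MgCl2 and 50 µM each dNTP, overnight at 37°C. I'd divide the material this way:

- Use eight reactions to test 3, 10 and 30 µg/mL melittin and 0.1% Triton, each with and without 50 µM IP6.
- Use two for no-dNTP and RT inhibitor controls, which reveal plasmid carryover.
- Use the remaining thirty for two runs, each with vehicle, four stabilizer doses and an IP6 positive control in duplicate, plus background controls and a spare.

Pick the condition with the largest IP6 response, since too little melittin can give plenty of late DNA without any added stabilizer. Then test your stabilizer with little or no IP6 so there is room for rescue. Add it before the melittin and keep solvent constant. Space the doses widely and check early DNA in the same extracts, because stabilizers such as PF74 and lenacapavir can suppress late DNA.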